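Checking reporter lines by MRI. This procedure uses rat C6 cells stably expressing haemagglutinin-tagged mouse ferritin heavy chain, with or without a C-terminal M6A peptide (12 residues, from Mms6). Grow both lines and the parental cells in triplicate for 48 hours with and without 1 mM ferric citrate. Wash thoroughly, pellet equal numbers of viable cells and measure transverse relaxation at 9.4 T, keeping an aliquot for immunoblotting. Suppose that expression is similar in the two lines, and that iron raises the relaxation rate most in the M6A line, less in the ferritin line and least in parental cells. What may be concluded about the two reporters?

Ferritin's C-termini face the cavity, so 24 added peptides might hinder assembly or iron storage. However, they would occupy only roughly 15% of that space, and a disabled cage should push the iron response towards the parental level. The M6A line instead responds most, with cell number, iron supply and expression matched, so any hindrance is too small to matter. Relaxation alone does not distinguish more stored iron from stronger relaxation per iron atom. Both constructs work as iron-dependent MRI reporters in these C6 cells, and ferritin-M6A is the more effective, giving greater transverse relaxation at 9.4 T for a similar amount of protein.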